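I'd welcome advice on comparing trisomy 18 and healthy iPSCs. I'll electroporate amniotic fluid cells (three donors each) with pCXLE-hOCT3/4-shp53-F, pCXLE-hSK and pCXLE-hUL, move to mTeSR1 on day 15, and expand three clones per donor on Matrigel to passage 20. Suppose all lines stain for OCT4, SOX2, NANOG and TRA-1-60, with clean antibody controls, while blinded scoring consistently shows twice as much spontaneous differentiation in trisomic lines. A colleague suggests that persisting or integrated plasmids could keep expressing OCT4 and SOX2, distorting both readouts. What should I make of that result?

Antibodies detect OCT4 and SOX2 protein whatever its source, so plasmid expression could contribute to those two stains despite clean controls. However, these plasmids encode neither NANOG nor the TRA-1-60 epitope. If the cells were not reprogrammed and merely expressed transgenes, the expected picture would be OCT4 and SOX2 staining with weak or absent NANOG and TRA-1-60. That is not what is seen.

Differentiation scoring responds to cells leaving the undifferentiated state, which residual factors could restrain or skew. Yet these episomes are typically lost at a few percent or more per division, and twenty passages allow roughly sixty to a hundred divisions. Occasional clones retain or integrate them, but creating a consistent twofold difference would require retention to track with genotype across nine clones and three donors per group. Without a real difference, sporadic retention would more likely produce scattered outliers.

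Loss of the extra chromosome during expansion could also affect the comparison. It would make trisomic cultures more like the controls, however, tending to shrink the difference.

The result therefore supports the reading that both groups have a pluripotent marker profile and that the trisomy 18 lines differentiate spontaneously more readily under these conditions. Plasmid persistence is an unlikely explanation. PCR for EBNA1 and the vector backbone, with a karyotype near passage 20, is sensible routine characterisation, while a claim of functional pluripotency would also need differentiation into all three germ layers.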